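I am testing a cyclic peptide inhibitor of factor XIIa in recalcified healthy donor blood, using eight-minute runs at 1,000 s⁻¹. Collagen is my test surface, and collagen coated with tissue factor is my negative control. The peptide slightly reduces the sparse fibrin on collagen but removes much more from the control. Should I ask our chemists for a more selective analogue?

This pattern can arise because collagen alone barely clots in eight minutes, whereas immobilised tissue factor yields plentiful fibrin that still depends partly on factor XIIa. Your result therefore does not establish poor selectivity. Make collagen plus tissue factor your primary test surface. For each donor and surface, subtract peptide coverage from vehicle coverage, and report the baselines. Findings vary between labs, so check the dependence with corn trypsin inhibitor, a reference factor XIIa blocker, at 40 µg/mL from collection. If that does nothing, adjust the tissue factor coating before judging your peptide.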